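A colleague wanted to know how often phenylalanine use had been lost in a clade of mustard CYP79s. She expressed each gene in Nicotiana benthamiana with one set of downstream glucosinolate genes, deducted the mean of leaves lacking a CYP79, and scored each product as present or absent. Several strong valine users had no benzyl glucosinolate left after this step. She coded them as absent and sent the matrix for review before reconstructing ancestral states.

Recode those absences as unknown, or the tree may show losses that never happened. An active CYP79 can eliminate the leaf's own benzyl background, so the amount deducted may have been the enzyme's entire output.

Repeat the doubtful genes beside both the no-CYP79 control and CYP79D2, which uses valine and isoleucine. Match the downstream genes and strain doses, and list every product unsubtracted, with detection limits. If CYP79D2 clears the benzyl peak while a similarly active candidate keeps it, weak phenylalanine use is plausible. Test that by giving microsomes only phenylalanine and measuring the oxime.

Score presence for a significant excess over the no-CYP79 leaves or for confirmed oxime formation. Before scoring any absence, also try both the aromatic and aliphatic core sets, since these can shift the profile.

Suppression has little evidence behind it and may be slighter with weak enzymes, so CYP79D2 cannot serve as a new blank. Finally, run the reconstruction with the unknowns coded each way, and present it as a history of substrate acceptance in this assay.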